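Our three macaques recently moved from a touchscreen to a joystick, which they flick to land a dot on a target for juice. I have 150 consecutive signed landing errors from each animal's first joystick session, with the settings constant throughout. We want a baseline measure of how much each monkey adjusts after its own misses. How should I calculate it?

The usual calculation regresses error change on current error across all trials, but large early misses would make that largely measure joystick learning, lowering the rate. For each monkey, compute a robust mean of the last ten errors and its 95% confidence interval. Extend backward one trial at a time through the session, refitting, and keep the window with the narrowest interval. Run the regression there, robustly and with an intercept, and take the negative slope as your index. Plot that window, since one is returned even if the animal never settled.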